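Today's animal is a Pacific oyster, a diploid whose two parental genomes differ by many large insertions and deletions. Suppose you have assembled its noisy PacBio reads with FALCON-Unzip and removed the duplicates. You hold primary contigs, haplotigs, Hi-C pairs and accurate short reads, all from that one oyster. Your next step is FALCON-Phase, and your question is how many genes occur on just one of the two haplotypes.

Picture a haplotig whose last stretch is an insertion that the primary lacks. That stretch has nothing to align to. Default placement records only the aligned span, so mincing throws the end away, along with the very genes you came to count. Chaining cannot help beyond the outermost match. Across a genome, this can cost tens of megabases.

So open the script that turns alignment coordinates into placements. Set each placed haplotig's start to zero and its end to its full length, and let the alignment still decide its location on the primary. Rerun placement and mincing, and check that minced length approaches the combined input, counting unplaced haplotigs separately.

Run Merqury before phasing, then on both phases together. Missing k-mers at half the homozygous depth should barely increase.

To count genes, align unzip-style haplotigs to the phased primaries, because pseudohaplotypes copy primary sequence wherever a haplotig is lacking. Confirm absences with depth and breakpoint-spanning reads.

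The evidence for this edit is limited, and retained ends may be misplaced. Measure your own default loss, and skip the edit if it is small.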